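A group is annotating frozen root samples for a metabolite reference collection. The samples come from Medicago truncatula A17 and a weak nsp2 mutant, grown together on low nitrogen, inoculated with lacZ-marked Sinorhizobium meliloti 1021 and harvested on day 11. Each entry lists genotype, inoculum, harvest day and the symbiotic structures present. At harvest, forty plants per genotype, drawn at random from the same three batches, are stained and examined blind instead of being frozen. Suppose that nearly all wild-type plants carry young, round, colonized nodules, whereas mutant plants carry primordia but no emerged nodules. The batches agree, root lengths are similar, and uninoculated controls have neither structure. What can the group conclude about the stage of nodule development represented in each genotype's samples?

The entries need to describe which structures were present on day 11. The examined plants were drawn at random from the same batches as the frozen ones and scored blind, and the three batches agree, so forty per genotype should represent the frozen material well.

The stain responds to beta-galactosidase activity, which can come from the plant as well as from the marked bacteria. Background color could mimic colonization, but it could not create an emerged, round nodule, and the staging rests mainly on shape. Poor stain penetration could likewise hide bacteria without hiding an emerged organ. Blue color does not report nitrogen fixation, so the wild-type nodules can be called colonized but not functional.

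A small swelling on a mutant root could be a lateral root primordium. However, uninoculated roots also make lateral roots, and those controls had nothing scored as either structure, which makes that confusion unlikely. The same controls argue against spontaneous nodule formation. Similar root lengths and shared growing conditions give no reason to suspect that the mutants were simply stunted or treated differently.

A weak nsp2 allele might arrest development or merely slow it, and a single harvest cannot distinguish these. That would matter for a claim about what the gene is required for. It does not affect this annotation, because the frozen tissue contains whatever had formed by day 11, regardless of what might have emerged later. A later harvest would not change these entries.

The group can annotate the A17 samples as roots bearing young, round, colonized nodules, and the nsp2 samples as roots bearing nodule primordia with no emerged nodules, both at day 11 with the stated inoculum. The mutant samples thus represent an earlier morphological stage at harvest. I am confident in that reading and see no need for further experiments. The entries should simply note that staging came from companion plants in the same batches.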